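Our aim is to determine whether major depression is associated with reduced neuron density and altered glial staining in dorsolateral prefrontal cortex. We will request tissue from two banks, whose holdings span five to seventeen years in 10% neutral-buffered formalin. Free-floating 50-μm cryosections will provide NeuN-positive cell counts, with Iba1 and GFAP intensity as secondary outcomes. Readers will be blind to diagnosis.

The default NeuN reagent will be Abcam ab104224. All requested tissue has reached the five-year point at which rabbit ab177487, effective in one-year material, gives a false picture of neuronal depletion. The mouse antibody remains effective at twenty years. Unequal masking of their binding sites by cross-links might explain this, but that is untested.

The protocol specifies tubes of 10 mM sodium citrate plus 0.05% Tween 20 (pH 6.0), held in boiling water for 20 minutes and then on ice. Primary incubation lasts 18 hours at room temperature at 1:5,000. Detection uses biotinylated anti-mouse IgG, avidin-biotin complex and glucose oxidase-nickel-DAB, developed for 10 minutes.

Performance depends partly on the laboratory, so each bank's longest-fixed tissue must show abundant neurons beside briefly fixed and no-primary controls before counting begins.

Storage reduces NeuN and Iba1 signals but can increase GFAP, which precludes a common adjustment. Each marker will be analysed separately, comparing depressed donors with controls of matching fixation duration.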